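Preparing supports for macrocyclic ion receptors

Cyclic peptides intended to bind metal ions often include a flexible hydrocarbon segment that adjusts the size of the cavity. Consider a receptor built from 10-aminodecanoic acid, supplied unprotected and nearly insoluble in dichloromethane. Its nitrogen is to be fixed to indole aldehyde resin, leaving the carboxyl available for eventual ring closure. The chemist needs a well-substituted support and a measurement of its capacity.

No preliminary ester or salt is required. Reductive amination proceeds in 3:2 acetic acid/methanol, and its success depends heavily on how water is removed. Although trimethyl orthoformate appears the natural partner for an acidic medium, abundant 3 Å molecular sieves give around triple the substitution. That estimate has limited support and may vary with chain length; a small comparison will test it.

For 150 mg of resin (0.12 mmol), dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid. Combine with the resin, 5 mL of anhydrous methanol and 5 g of sieve pellets. Shake for 18 hours at 37 °C. Pour the suspension off the pellets, reusing the liquid to recover stranded resin. Only then add sodium cyanoborohydride (30 equivalents in 2.5 mL of anhydrous methanol) and stir for 18 hours at room temperature. Hydrogen and possible HCN require a vented vessel in a fume hood, and the liquids are cyanide waste.

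Wash away the dust with methanol, protect the amine with Fmoc and the carboxyl with trityl, and dry. Determine capacity from the absorbance at 301 nm after treating a weighed portion with piperidine.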